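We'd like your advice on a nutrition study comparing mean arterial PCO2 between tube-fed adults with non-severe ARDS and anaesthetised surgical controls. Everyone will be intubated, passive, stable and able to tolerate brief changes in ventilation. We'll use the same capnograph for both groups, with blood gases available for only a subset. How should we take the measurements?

You are comparing groups through a stand-in that may catch up with the true value at different speeds. When it is read early, the slower group looks lower, even on the same instrument.

Injured lungs probably mix and empty more slowly. Ordinary end-tidal readings fall about 11 mm Hg short in ARDS and 6 under anaesthesia, which could conceal a real excess of 5.

Don't model those gaps as fixed dead-space dilution. A 10-second end-inspiratory hold followed by a 4-second expiration closes essentially the whole average gap in both groups. Set 10 breaths per minute at 1:2, hold once, read the end of the first exhalation, and return to the previous settings. Expect 1–2 mm Hg above arterial, with a standard deviation near 3. As the method is lightly tested, draw your subset's blood just before the hold and check the bias in each group.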